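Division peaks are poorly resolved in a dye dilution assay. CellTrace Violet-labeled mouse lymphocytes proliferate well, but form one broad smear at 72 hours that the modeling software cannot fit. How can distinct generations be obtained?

Uneven labeling is the likeliest cause. Check an unstimulated sample about a day after labeling, since generations can be no sharper than that peak.

- If it is broad, rapidly mix filtered cells in protein-free PBS with an equal volume of 2x dye, giving 5 µM and 1 to 5 million cells/mL. Incubate for 20 minutes at 37°C, then quench with five volumes of complete medium.
- If it is narrow, mixed populations may be overlapping. Gate live singlets and model CD4, CD8 and B cells separately.
- If the smear merges with unlabeled stimulated cells, the dye has diluted out. Harvest at 48 to 60 hours.

Acquire slowly, check violet spillover, and anchor generation zero on the unstimulated control. If peaks still merge, sort a narrow band of labeled cells before stimulation.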